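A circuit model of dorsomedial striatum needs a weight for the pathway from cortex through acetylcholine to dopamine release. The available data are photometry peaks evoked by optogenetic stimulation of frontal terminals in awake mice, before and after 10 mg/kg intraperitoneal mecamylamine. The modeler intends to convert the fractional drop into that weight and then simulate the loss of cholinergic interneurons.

A hasty fit could wrongly set the weight near zero. Approximate the peak as N + R, its nicotinic and remaining parts. If treatment removes a fraction b of N, the fractional drop is bN/(N + R). This equals the nicotinic share only when b is one. With systemic dosing, b can be near zero for terminal stimulation even while sensory responses shrink. Raise b by infusing mecamylamine at the recording site through an optofluid cannula, then compare 1 − post/baseline with saline sessions. Expect to lose roughly half, and keep the weight provisional, since local block may be incomplete or affect NMDA receptors.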